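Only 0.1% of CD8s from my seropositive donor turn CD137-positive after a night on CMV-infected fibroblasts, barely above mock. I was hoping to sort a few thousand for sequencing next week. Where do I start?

Start with the fibroblasts, because the likeliest problem is poor presentation, through HLA mismatch or viral downregulation of class I. Check that they share alleles with your donor, then compare mock, infected and peptide-pulsed fibroblasts against PBMCs given pp65 and IE-1 pools directly (1 µg/mL per peptide, 24 hours). Stain spare targets for IE-1 to confirm infection.

If only direct stimulation works, use matched or autologous fibroblasts. If pulsed fibroblasts work too, try a US2-11 deletion virus. If nothing works, check viability and an anti-CD3 control, then screen other donors.

For next week, I'd sort from peptide-stimulated PBMCs, accepting that you'll miss other specificities. At 0.5% of CD8s, 20 million PBMCs should yield several thousand after losses. Rest thawed cells overnight first.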